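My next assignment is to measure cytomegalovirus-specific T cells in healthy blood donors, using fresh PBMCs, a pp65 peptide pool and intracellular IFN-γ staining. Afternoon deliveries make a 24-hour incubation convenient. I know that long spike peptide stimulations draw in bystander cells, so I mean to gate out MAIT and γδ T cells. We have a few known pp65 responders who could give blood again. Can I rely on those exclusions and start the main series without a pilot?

No, I should run the pilot. Whether pp65 provokes the same bystander response is unsettled, and even for spike the exclusions have no demonstrated advantage over ordinary gates.

There is good reason to look. In vaccinated people's PBMCs given spike peptides, IFN-γ is confined to conventional T cells at eight hours, yet bystanders are the majority of producers at 24. That response depends on IFN-γ receptor signalling and on peptide recognition, so it survives DMSO subtraction. Activated MAIT cells express CD69 as well. If pp65 does something similar, my routine controls won't tell me.

The pilot can be small:

1. I'll plate 10^6 fresh PBMCs per U-bottom well from a few known responders, with our pp65 pool or matched DMSO below 1% v/v.
2. I'll incubate for the intended 24 hours, with 5 μg/ml brefeldin A and 2 μM monensin present from hour 20.
3. I'll stain for viability, CD3, CD4, CD8, TCRγδ, Vα7.2, CD161 and IFN-γ.
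4. On the first pass through the files, I'll take CD4+ and CD8+ cells straight from the live CD3+ lymphocyte gate, which already leaves out NK cells.
5. On the second pass, I'll discard TCRγδ+ cells, then MAIT cells, and take CD4+ and CD8+ cells from what is left. A cell must be both Vα7.2+ and CD161-high to count as MAIT, since conventional cells can have either marker.
6. For each pass and subset, I'll calculate the IFN-γ+ percentage with peptide minus the percentage in the identically gated DMSO well.

Then I'll compare the two answers donor by donor. If they agree, those lineages aren't distorting my count and the afternoon schedule can stay. If they differ materially, I'll retain the exclusions or move to eight hours. If I can't get the responders back for a pilot, I'll arrange morning deliveries and stimulate for eight hours.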